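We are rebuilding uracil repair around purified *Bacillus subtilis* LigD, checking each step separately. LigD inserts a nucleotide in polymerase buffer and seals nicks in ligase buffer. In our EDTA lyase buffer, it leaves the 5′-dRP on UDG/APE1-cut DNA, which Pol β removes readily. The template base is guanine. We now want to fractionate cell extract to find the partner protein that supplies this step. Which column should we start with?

Testing each step in isolation is customary, but here it blocks the activity you want. LigD detectably releases dRP only after the one-nucleotide gap is filled, whereas Pol β needs no filling. You may have no partner to find.

Before fractionating, repeat without excess EDTA, using 0.6 mM MnCl₂ with and without 10 µM dCTP or CTP. Count 5′-phosphate, adenylated and alkali-resistant ligated strands as product, correcting against enzyme-free lanes. If release appears with nucleotide, your preparation already supplies the step, and you can reconstitute repair in one tube.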